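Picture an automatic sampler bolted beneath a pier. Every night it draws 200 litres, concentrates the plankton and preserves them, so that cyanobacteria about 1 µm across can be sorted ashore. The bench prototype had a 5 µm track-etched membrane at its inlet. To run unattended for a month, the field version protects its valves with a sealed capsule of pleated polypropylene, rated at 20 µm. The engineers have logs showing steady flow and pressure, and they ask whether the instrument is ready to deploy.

That capsule contains a mat of fibres, and every cell we want must travel through it. The prototype's membrane had discrete holes. In a mat, a cell meets fibre after fibre and may be caught even though it is twenty times smaller than the rating. The label tells you which large particles are stopped, with no promise about which small ones emerge. Folding the mat into pleats helps little. This sampler could lose a third to a half of its catch while its logs look perfect.

So what do we tell the engineers? First, fit 35 µm pleated polypropylene, which can deliver these cells about as well as the prototype's membrane. Buy only a few for now. Support for that number is narrow, and it does not extend to woven screens, bigger cells or cells riding on particles.

Second, dilute a culture in seawater medium and send it through the entire instrument at its operating flow. Make replicate runs with each candidate and with the original membrane.

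Third, count what goes in and what comes back by flow cytometry. Multiply the recovered concentration by the recovered volume, then divide by the input concentration times the input volume. That is your recovery.

Fourth, divide each candidate's recovery by the membrane's. The concentrator loses cells in both arrangements, so this ratio shows what changing the inlet costs. Near one, you accept it. Clearly below one, you try a coarser rating.

Fifth, repeat with real pier water at full volume, because accumulated debris can change what a filter holds back. Here that includes a capsule that has seen a month's load.

You will let in more unwanted plankton this way, and the sorter ashore must remove them. If the team ever drops the sorting, this inlet will not give them a sharp size fraction.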